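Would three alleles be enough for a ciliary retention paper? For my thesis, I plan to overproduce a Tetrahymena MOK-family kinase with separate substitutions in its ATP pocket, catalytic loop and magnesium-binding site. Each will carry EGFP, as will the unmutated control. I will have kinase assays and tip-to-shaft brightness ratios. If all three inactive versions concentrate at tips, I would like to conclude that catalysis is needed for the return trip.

You could end up assigning to the kinase a behavior that belongs only to its EGFP fusions. A weakened, overproduced Tetrahymena kinase marks tips with GFP but not mCherry, although the active enzyme looks alike with both. Three alleles sharing one label cannot exclude this.

Move mutants and control to an unrelated monomeric label in otherwise identical constructs, confirm the control's activity, and compare profiles at matched expression. If tip enrichment disappears, either label might mislead; try antibodies against untagged mutant, with antigen-free controls. Pursue retention only for enrichment that survives relabeling.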